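An upstream event can proceed normally while its expected consequence fails. In human B cells, the cytokine IL-13 triggers phosphorylation of STAT6 even through a truncated receptor that suppresses later responses. Ranking donors by this early signal therefore overrates some poor responders.

In nematode gonads, losing the gene rskn-1 increases staining for an activated kinase, although the animals behave genetically as if signalling were weaker. Possibly the missing protein both relays and restrains the signal. Neither measurement guarantees output.

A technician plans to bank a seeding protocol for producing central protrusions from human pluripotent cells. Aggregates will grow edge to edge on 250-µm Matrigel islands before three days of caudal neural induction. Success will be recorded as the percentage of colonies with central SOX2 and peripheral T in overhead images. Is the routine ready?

The score again records an intermediate, so failures further along will count as successes. Fate markers take the place of phosphorylation, and tissue shape is the unmeasured output. An unproductive protocol could earn an excellent score.

This one probably would, because confluent islands usually pattern correctly yet mostly rise as domes. The reason is unsettled, and the remedy involves timing as well as measurement. Start 10 µM SB431542 and 3 µM CHIR99021 once most islands are about half covered or more, but before they fill. Renew daily, and after three days count protrusions rising from a flat base in confocal side views, recording markers separately.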